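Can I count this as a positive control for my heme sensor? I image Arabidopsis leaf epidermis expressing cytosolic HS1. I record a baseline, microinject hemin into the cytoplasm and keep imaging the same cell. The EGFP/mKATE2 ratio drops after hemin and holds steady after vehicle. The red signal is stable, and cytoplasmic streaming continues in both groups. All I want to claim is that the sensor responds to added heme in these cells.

Yes, that is the right reading. Heme quenches EGFP while mKATE2 serves as the reference, so the change is in the expected direction.

The known difficulty with hemin concerns soaking. Leaf discs floated on it without surfactant may show no response at all, cytosol included, and poor entry is the suspected reason. Someone in that position should work through the leaf's own synthesis, feeding 5-aminolevulinic acid for more labile heme and gabaculine for less. Cytosolic, plastid and mitochondrial sensors follow those treatments, whereas nuclear ones scarcely move. Reports are mixed, so anyone relying on a soak should test it beside the precursor.

Your needle puts hemin directly into the compartment containing the sensor, so that difficulty does not apply. The vehicle injections also account for puncture and solvent effects.

Finish the analysis as usual. Divide summed EGFP by summed mKATE2 for each cell, express the result relative to its baseline, and compare hemin with vehicle across independent plants. Report it as a relative response, since these ratios do not give heme concentrations.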